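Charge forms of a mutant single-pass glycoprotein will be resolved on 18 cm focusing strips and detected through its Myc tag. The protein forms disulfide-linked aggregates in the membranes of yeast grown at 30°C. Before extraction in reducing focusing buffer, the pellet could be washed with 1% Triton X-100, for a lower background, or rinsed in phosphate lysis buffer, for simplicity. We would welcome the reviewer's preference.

The options differ in whether the target's lipid surroundings survive until extraction. That matters because a wash can change the material it leaves behind. Misfolded chains deprived of their bilayer can gather into more resistant masses, probably through contact between their newly exposed anchors.

Triton has this effect on aggregates of single-pass glycoproteins in yeast, although the evidence covers few proteins. Material that would have dissolved in focusing buffer comes to need SDS or guanidine with reductant. The first option could therefore give an attractively clean gel while most of the mutant stays in the final pellet, and any charge forms seen might represent only a small remnant.

I recommend the detergent-free rinse, especially as detection by antibody tolerates some background. For 1 g of cells, use 1 mL of 50 mM sodium phosphate pH 7.2, 5 mM EDTA and 1 mM PMSF, and recover the membranes at 16,000 × g for 45 minutes. Drain them and add 0.5 mL of 7 M urea, 2 M thiourea, 2% CHAPS and 75 mM DTT. The CHAPS is acceptable in this combination and the DTT is essential, so add the buffer complete, and allow an hour of mixing at room temperature before clarifying.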